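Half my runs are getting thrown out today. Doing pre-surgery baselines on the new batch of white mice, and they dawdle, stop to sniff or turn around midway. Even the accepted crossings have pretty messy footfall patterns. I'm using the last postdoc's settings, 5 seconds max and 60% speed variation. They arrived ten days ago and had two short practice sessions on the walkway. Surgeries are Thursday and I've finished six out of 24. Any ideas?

My best bet is that they need more training, since two short sessions rarely produce steady crossings. Pause the baselines, practise daily, and record all 24 on Wednesday, including today's six.

- Put the home cage or a dark shelter at the exit, and reward each of three to five crossings without prodding.
- Keep the room dark and quiet, since albinos dislike bright light, and allow 30 minutes to settle.
- Clean and dry the glass between mice, and narrow the corridor to discourage turning.

Keep 5 seconds and 60% for now, aiming for three good runs each. Also replay one messy crossing today. If the feet alternate evenly but prints go unmarked, lower the intensity threshold or raise the gain. If they still dawdle on Wednesday, collect extra runs and keep the uninterrupted ones, or postpone the stragglers' surgeries.

Check the strain too. Uninjured A/J mice can be slow and step irregularly, masking mild deficits. If yours are A/J, allow longer crossings. For spinal contusions, girdle and four-paw support may be more sensitive, but confirm against A/J shams.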